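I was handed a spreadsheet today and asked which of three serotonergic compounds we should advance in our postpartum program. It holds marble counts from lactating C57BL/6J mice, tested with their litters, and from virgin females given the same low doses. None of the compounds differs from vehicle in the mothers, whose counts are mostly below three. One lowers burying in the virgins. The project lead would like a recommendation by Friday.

A quick ranking would advance the compound that worked in virgins and might discard two that work in mothers. Dams with pups bury about one marble in 20 anyway, so their rows tell me nothing about efficacy. I can't substitute the virgin rows either. Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, can take separated dams down to about the pups-present level without shifting virgins.

I will recommend a retest without litters, since merely changing cages would leave the counts near zero.

1. I'll equalize litters to six and test on postpartum day 10.
2. Each dam will go alone onto 5 cm of sawdust, with her pups kept warm in another room, beyond the reach of their calls.
3. After 30 minutes I'll add 20 marbles, and 20 minutes later I'll count those at least two-thirds covered. Separation time will be identical throughout.
4. I'll start with untreated dams, with and without pups, because my expectations rest on sparse evidence. The difference shows how much room a drug has. For 80% power, I'll need about 16 × (SD / expected difference)² per group, and more if I correct for three comparisons.
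5. I'll choose doses in lactating animals and confirm that vehicle dams score well above two.
6. I'll compare rotarod and activity within each reproductive state, since mothers normally move less and could look sedated beside virgins.
7. Any claim of greater sensitivity in mothers will need concurrent virgin groups and a state-by-drug interaction. Dams whose litters were removed at birth would control for pregnancy, though lactation and pup contact would remain entangled.

Then I can rank the compounds by reduction from vehicle at nonsedating doses. That ranking will describe burying during pup separation in healthy dams, and it won't establish efficacy in postpartum depression. If separation isn't permitted, we need another primary outcome.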